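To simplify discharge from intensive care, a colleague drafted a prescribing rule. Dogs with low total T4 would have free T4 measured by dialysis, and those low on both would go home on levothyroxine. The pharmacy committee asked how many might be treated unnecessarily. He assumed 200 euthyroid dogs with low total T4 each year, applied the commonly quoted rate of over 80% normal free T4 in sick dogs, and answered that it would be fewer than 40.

Every dog entering this rule already has low total T4. The quoted rate also covers dogs with normal total T4, whose free T4 is almost always normal, so it cannot support his ceiling. In the relevant subgroup, normal results may run from around two in five to nearly all. His rule could produce a few unnecessary prescriptions a year or about 120. I recommend these revisions.

1. Obtain our laboratory's figures for severely ill euthyroid dogs with low total T4. This matters most to the forecast, because the limited evidence is mixed and the differences remain unexplained. Until he has checked, he should give the committee the entire range.

2. If only pooled figures exist, divide the fraction with low free T4, f, by the fraction with low total T4, t. The normal proportion is about 1 − f/t, and unnecessary prescriptions number about 200 × f/t. This requires that low free T4 be confined to dogs with low total T4 and that high values be rare.

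3. Match the kit and reference interval, since the proportion can change sharply with measurement conditions. Run pilot samples in one laboratory after a single thaw.

4. Replace automatic prescribing with retesting after recovery, two to four weeks after discharge. Two low values during illness do not establish hypothyroidism. Use dogs whose results normalise to update the forecast, taking one admission sample each and giving exact binomial limits.

5. Identify borderline results by multiplying the lower reference limit by the assay's coefficient of variation near it. A limit of 10 pmol/L and a coefficient of 10% would make shortfalls under 1 pmol/L borderline.

6. Before substituting a chemiluminescent assay, run both methods on the same aliquots and examine classification agreement as well as Bland-Altman limits. Similar averages do not make them interchangeable, and dialysis is not automatically right.

The committee should also know that the range may not cover mild illness, sighthounds or patients on thyroid-suppressing drugs, and that it says nothing about missed hypothyroidism. The retesting interval may not suit chronic disease.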